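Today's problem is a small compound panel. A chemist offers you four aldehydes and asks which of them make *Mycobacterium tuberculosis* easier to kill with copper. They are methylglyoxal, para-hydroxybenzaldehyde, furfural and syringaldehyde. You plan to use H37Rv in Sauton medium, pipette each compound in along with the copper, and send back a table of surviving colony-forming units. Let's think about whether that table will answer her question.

Look at the second bottle. Para-hydroxybenzaldehyde, or pHBA, is a sensitizer in this very system when the culture gets it 24 hours before copper. Yet the experience of people running the assay is that, added your way, it seems to rescue cells. Nobody knows why. Your table could send the chemist away from a compound that works.

Could you just pretreat with all four? Then you run into the first bottle. Methylglyoxal sensitizes strongly when it accompanies copper, and the same experience says that giving it early protects. You need to make the timing decision one compound at a time.

For those two, the decision is already made. Use 1.2 millimolar pHBA a full day ahead, and use freshly diluted methylglyoxal, at a nontoxic dose, together with the metal.

For furfural and syringaldehyde, don't guess from chemical resemblance. Start by finding a dose of each that is harmless alone. Next, split one culture so that each compound has two arms. Dose one arm today. Dose the other 24 hours later, as you add copper across the whole experiment.

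Run a range of copper concentrations, because sensitivity wanders between runs and you need a partial kill to see any improvement. For each timing, carry cultures with no treatment, with only copper and with only aldehyde. Hold everything at 37 degrees for 10 days, plate it, and then do an independent repeat.

Now read each arm against its copper-only control. If one schedule gives fewer survivors, use that one. If both do, take your pick. If neither does, ask whether copper alone left enough colonies to count, and then change the dose and the lead time before you cross the compound off.

When you send the chemist her table, put the time of addition beside every count, and give each new aldehyde two rows.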